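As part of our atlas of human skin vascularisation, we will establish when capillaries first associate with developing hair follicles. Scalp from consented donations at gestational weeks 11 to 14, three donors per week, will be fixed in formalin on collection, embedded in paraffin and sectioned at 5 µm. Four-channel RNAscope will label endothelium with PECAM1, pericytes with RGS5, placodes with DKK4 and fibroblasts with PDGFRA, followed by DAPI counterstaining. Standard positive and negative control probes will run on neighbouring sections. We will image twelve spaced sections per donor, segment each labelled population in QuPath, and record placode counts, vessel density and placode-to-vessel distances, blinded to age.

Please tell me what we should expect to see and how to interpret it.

Your placode counts and distances all rest on one probe, so I would first ask which species its reputation comes from. DKK4 is a classic placode marker in mouse. That justifies checking it in human skin, but does not predict the outcome, which had to be determined by experiment. In uncultured human fetal placodes, DKK4 generally stays at background, even though other WNT targets are expressed. The evidence is narrow and does not exclude trace expression.

You should therefore see PECAM1-positive vessels with some RGS5 coverage in PDGFRA-positive dermis, and probably nothing in the fourth channel. With good control probes, that blank would not mean the assay had failed or that placodes had yet to form.

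Use EDAR as the placode probe instead, first confirming on adjacent sections of your oldest scalp that it marks epidermal thickenings which DKK4 leaves blank. Measure distances from EDAR-positive placodes, and infer association only where they are shorter than for interfollicular epidermis. Three donors per week will date that approximately.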